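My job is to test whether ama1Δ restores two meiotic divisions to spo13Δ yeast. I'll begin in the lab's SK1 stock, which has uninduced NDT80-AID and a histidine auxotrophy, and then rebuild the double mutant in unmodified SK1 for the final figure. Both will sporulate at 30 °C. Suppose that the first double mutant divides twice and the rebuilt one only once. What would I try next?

I could screen more isolates, but these backgrounds differ by design, and one difference lies inside the network I'm probing. A degron needn't be switched on to reduce its protein. A stock can tolerate that for years, with the consequences appearing only when a mutation makes dosage matter.

Ndt80 induces Ama1 and is degraded with its help, so the tag is my candidate. It costs about 90% of the protein, even without TIR1, and lets around half of spo13Δ cells divide twice. The rebuilt strain would be behaving correctly. Discarding it would leave me crediting AMA1 deletion with suppression largely caused by the tag.

So I would first score tagged spo13Δ, then fill in wild type, singles and double with and without the tag, in independent cultures. I'd take the deletion's effect as double minus spo13Δ within each background. Alongside, I'd blot matched stages with anti-Ndt80, as anti-tag would show nothing in the reference lanes.

I wouldn't exclude Ama1 from the mechanism, since deleting it also stabilises other substrates that may block division. But the next test would be of dosage. Restoring normal Ndt80 expression in the tagged mutants should reverse the rescue, and lowering untagged Ndt80 with a weaker promoter should reproduce it.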